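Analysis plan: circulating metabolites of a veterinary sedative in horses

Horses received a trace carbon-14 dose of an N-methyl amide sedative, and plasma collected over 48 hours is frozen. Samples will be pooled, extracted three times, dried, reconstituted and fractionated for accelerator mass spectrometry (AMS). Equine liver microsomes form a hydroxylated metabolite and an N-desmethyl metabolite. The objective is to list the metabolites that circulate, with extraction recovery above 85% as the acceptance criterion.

Untouched aliquots spanning the 48 hours will be reserved before pooling, and the list will remain provisional until they are analyzed. Recovery alone is insufficient because it follows only the label. If the hydroxylated metabolite is an N-hydroxymethyl compound, it may lose formaldehyde during workup and be counted as the expected N-desmethyl metabolite, leaving a normal-looking profile.

Each reserved aliquot will undergo one cold protein precipitation, without evaporation, followed promptly by high-resolution LC-MS alongside the AMS extract. We will search for all candidates, including parent plus 15.995 Da and parent minus 14.016 Da, and confirm them by retention time and fragmentation.

Metabolite-to-parent signal ratios will be compared between preparations. Because published support for this artifact is thin, any disappearance will be followed up by spiking microsomal incubate into blank horse plasma and running both procedures.

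A metabolite found only in fresh aliquots will be listed as circulating but unquantified, and its product's abundance as a possible sum of both. Until then, missing metabolites will be described as "not detected in processed extracts."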